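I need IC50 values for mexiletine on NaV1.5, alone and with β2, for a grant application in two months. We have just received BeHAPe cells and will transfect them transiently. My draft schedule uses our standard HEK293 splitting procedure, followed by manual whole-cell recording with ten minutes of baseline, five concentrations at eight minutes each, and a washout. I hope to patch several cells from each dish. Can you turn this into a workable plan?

Your IC50 values depend on stable seals, and two parts of the draft threaten them. Trituration in fresh medium causes blebbing in BeHAPe cells, even with beta subunits restored. They also keep good morphology for only about 30 minutes in bath solution, so deterioration during your long series could be mistaken for block.

1. Make conditioned medium first, since it takes over a week. Keep a confluent culture in IMDM with 10% serum for another week, then pass the medium through a 0.22 µm filter and hold it at 4°C.
2. Select diploid cells by forward and side scatter, without Hoechst, and reverse-transfect them with a GFP tracer.
3. Release them with Versene 24 hours later. Wash and resuspend in conditioned medium, then immediately run them through 10 µm nylon mesh. Pipette minimally. This medium and low shear are your main protection.
4. Distribute them thinly, still in conditioned medium, among many 35 mm plastic dishes. Try several dilutions and record the next day, 12–16 hours after plating.
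5. Start a timer as each dish enters bath solution. Sealing, baseline and drug application must all fit within about 30 minutes, so budget one cell per dish and one or two concentrations per cell.
6. Patch smooth, similarly fluorescent cells with 1.5–2 MΩ pipettes. Accept 5–10 pF capacitance, 1–12 nA currents, access resistance below 6 MΩ and compensation above 90%.
7. Include vehicle recordings with matching timing. Pool the fraction of baseline current remaining across cells, and fit each group to 1/[1 + (concentration/IC50)^h], where h is the Hill coefficient.

Some blebbing will remain. The handling advice rests on observations from a single laboratory, with no reported seal rate, so measure your daily yield in a trial session before promising a date.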